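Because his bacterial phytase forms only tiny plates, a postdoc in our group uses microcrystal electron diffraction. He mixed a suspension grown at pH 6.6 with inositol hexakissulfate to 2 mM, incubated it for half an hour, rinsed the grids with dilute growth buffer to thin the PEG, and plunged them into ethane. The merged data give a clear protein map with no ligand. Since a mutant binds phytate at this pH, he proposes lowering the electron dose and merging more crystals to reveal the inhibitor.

A lower dose will help only if the inhibitor was bound when the grid froze, and that has not been shown. Phytate is a poor guide because its phosphates can take up protons where sulfate esters remain charged. For an analogue like this, 2.5 pH units can cost roughly a hundredfold in potency, whichever beam is used afterward. I recommend the following changes.

First, and most importantly, he should map IC50 against pH at a constant substrate concentration, starting at 6.6 and going well beyond the activity optimum.

Second, assuming competitive inhibition, he should compute Ki = IC50/(1 + [S]/Km) from the substrate concentration and the Km at each pH. For an inhibitor concentration [L], the fraction [L]/([L] + Ki) gives a generous occupancy estimate that ignores lattice contacts and competing ions.

Third, he should exchange normally grown plates into fresh stabilizing solution at the most inhibitory pH they can take. The buffer must be concentrated enough to override carryover and the ligand itself. At pH 3.0, for instance, 0.6 M glycine is a sensible start.

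Fourth, the inhibitor should be near its solubility limit. He can begin with 9 mM for 10–25 minutes.

Fifth, every rinse and cryoprotectant must match the soak in pH, buffer and inhibitor. Thin crystals exchange quickly, so his present rinse could undo even a good soak. If diffraction fades, he should soak more briefly or approach the pH in increments.

Finally, an omit map should show the full ligand, with the axial group defining its orientation. A solitary tetrahedral feature points to a free anion. Another vacant site calls for reviewing pH ahead of longer incubation or cocrystallization.

How widely this pH effect applies is uncertain, and growth salts may contribute. If his assay shows strong binding under growth conditions, he can leave the pH alone and fix the rinse.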